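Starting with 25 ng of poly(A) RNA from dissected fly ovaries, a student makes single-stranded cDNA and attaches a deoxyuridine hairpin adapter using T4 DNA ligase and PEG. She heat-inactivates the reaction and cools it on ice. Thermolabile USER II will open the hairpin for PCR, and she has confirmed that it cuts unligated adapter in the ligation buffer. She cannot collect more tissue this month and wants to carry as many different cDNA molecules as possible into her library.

**1. Should she add the enzyme now?**

No. Despite her control, it would open only about a tenth of the ligated hairpins in that heated mixture, leaving the rest poorly amplifiable.

**2. What should she do instead?**

She should first purify on a column that retains short single strands, digest in fresh 1× CutSmart with 2 U of USER II in 20 µL at 37°C for 15 minutes, and purify again.

**3. Can she afford the extra column?**

Yes. It costs roughly a tenth, perhaps more at trace input, while cleavage rises to well over three quarters.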